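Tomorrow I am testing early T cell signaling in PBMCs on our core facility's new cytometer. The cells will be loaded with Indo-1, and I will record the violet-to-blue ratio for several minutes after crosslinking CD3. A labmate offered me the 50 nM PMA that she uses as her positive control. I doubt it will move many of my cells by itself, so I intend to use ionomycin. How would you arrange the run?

Your signal arises when cytosolic calcium binds Indo-1 and shifts its emission from blue toward violet. A positive control must therefore raise calcium. Ionomycin does so directly, while PMA activates protein kinase C without producing a comparable rise.

Doubting PMA would be a mistake in a 30-minute IκBα or phospho-p65 assay, where it activates essentially the whole T cell population unaided. Because your cells are loaded with a calcium indicator, that concern does not apply, and ionomycin is the right choice.

1. Suspend the loaded cells in calcium-containing medium and warm each aliquot to 37°C before acquisition.
2. Record about a minute of baseline, add the CD3 stimulus, and continue for five to ten minutes.
3. Finish with about 1 µg/mL ionomycin, which should sharply raise the ratio in nearly all viable, loaded cells.
4. Clean the sample line thoroughly between tubes, since carryover can trigger the next sample.
5. Plot the ratio against time alongside a vehicle trace.

If ionomycin gives a weak response, check dye loading, viability and detector settings before interpreting the CD3 response.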